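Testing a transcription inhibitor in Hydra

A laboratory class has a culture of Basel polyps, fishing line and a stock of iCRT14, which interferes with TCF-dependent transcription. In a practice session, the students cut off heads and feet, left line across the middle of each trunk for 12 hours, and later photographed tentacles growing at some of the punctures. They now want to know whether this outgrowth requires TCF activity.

Most people would divide the wounded animals between drug and solvent and compare tentacle counts, and here that is the right design.

Such a comparison becomes uninformative when the untreated animals cannot make ectopic heads. This happens with AEP, which raises Wnt expression after impalement but gives essentially no outgrowth for a drug to reduce. It also happens at aboral wounds if the regenerating oral end is left attached. The class, however, is making lateral wounds in Basel trunks and has already seen them respond. It needs neither a different strain nor a second amputation.

1. Use the frequency of outgrowth in the practice session to choose group sizes.
2. Remove each polyp's head and foot, and immediately pass the line transversely through the middle of the column.
3. Impale some intact polyps as a negative control. Their organizers should suppress outgrowth.
4. Withdraw the line after 12 hours.
5. Assign the trunks at random to recover in 5 µM iCRT14 or 0.05% DMSO, keeping the final solvent concentration equal. The DMSO group also serves as the positive control.
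6. Four days after injury, code the dishes and count ectopic tentacles on every animal, including those with none. Exclude the normal crown regenerating at the oral end. Responses may range from one tentacle to a complete head.
7. Compare counts between treatments, and repeat with an independent batch.

Expect fewer ectopic tentacles with iCRT14. Provided that the solvent group responds and the treated animals remain healthy, the students can read that reduction in the ordinary way, as support for a TCF requirement.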